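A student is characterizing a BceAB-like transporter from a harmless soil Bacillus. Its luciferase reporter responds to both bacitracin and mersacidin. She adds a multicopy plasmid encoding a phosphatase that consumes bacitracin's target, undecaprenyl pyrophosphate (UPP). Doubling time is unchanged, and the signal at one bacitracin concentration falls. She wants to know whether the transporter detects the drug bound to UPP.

1. Which comparison of half-maximal doses (EC50) would answer her question? She should fit full, individually normalized curves for both drugs across strains. An EC50 shift for bacitracin, with none for the lipid II binder mersacidin, supports UPP dependence.

2. Why is her present result insufficient? Phosphatase overproduction can cut output by about half nonspecifically, even when cells grow well.

3. Which strain might be more informative? Deleting the main UPP phosphatase should accumulate target and lower the bacitracin EC50. Findings across labs are inconsistent, so she should check this in her isolate and complement the deletion.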